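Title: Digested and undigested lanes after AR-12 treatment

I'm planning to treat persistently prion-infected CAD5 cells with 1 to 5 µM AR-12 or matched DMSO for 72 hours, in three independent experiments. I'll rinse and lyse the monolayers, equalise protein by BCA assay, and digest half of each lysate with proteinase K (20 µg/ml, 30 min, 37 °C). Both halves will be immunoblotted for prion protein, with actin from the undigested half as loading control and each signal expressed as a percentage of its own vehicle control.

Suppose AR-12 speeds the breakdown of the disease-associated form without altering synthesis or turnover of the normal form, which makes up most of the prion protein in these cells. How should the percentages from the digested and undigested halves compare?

The two halves report different pools. The digested half shows the protease-resistant core of the disease-associated form, while the undigested half shows that form plus the larger normal pool. If the resistant form is roughly 10 to 20% of the total and treatment removes 70% of it, the digested signal falls to 30% of control, but the undigested signal only falls to about 86 to 93%. Seventy-two hours allows ample time, since the resistant pool is renewed on a scale of roughly a day or so in dividing cells.

Toxicity could lower the signals, particularly at 5 µM. However, rinsing removes detached cells, and equalising protein corrects for having fewer survivors. To erase the contrast, damage would have to strip most of the normal prion protein from the remaining cells relative to actin, which your supposition excludes. A viability reading would still help you interpret the top dose.

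Unequal digestion is also unlikely. At roughly 1 mg/ml lysate protein, you have about one part protease to fifty parts substrate, ordinarily enough to remove the normal form in 30 minutes, and the BCA step keeps that ratio matched between treatments.

Expect the digested percentages to fall clearly with effective doses, while the undigested percentages stay much nearer 100%, perhaps indistinguishable from vehicle. The undigested drop should be approximately the digested drop multiplied by the resistant form's starting share of the total. A nearly unchanged undigested lane is therefore fully consistent with selective clearance.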